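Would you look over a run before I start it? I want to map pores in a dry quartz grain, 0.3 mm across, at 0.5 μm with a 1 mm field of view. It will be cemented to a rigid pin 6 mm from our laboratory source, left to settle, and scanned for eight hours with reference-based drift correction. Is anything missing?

People often worry about a sample leaving the field at this magnification, but yours fits with plenty to spare. The long stay near a warm source takes more thought, because heat can alter an object's shape in ways that image registration cannot undo. That probably accounts for the blurring and collapse of single-cell layers in embryos, which are best set in cocoa butter, for support and a smooth background, and wrapped in reflective Mylar.

Such damage requires something that mild warming can deform, and dry quartz has no membranes or moisture to lose. A few degrees will expand your grain by a few hundredths of a micrometre at most, far below one voxel. Any movement of the pin carries the grain as a whole, which is exactly what your correction handles. Centre it, let it settle and run the scan as planned, without wrapping.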